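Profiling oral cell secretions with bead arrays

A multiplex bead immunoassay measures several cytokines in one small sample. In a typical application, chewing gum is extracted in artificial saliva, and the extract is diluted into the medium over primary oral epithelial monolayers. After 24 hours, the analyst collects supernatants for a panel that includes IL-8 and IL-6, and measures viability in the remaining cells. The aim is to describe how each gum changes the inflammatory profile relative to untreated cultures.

A profile measured against untreated cultures includes the response to saliva itself. Even protein-free saliva at 5–20% v/v can increase epithelial IL-8 with dose, reaching roughly 15-fold, without reducing viability. Complete saliva, which contains mucin and enzymes, can raise IL-8 while lowering IL-6 in these cells, yet raise both in gingival fibroblasts. These changes occur in the culture, so changing the detector does not remove them. Select the recipe, percentage and model together, as follows.

1. Where feasible, begin with full-thickness oral tissue and complete saliva. Tissue generally lacks a consistent IL-8 response to saliva, although IL-6 can fall and undiluted complete saliva can nearly double 8-isoprostane.
2. Titrate blank saliva against every planned analyte. This is the decisive step. Give monolayers 1, 2.5, 5, 10 and 20%, with medium as the control. Give tissues 20–100% apically, with buffer as the control, and include air-exposed tissues because wetting alters responses.
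3. Read pilot samples neat, 1:5 and 1:25. Choose dilutions by condition, leaving room for at least 15-fold more IL-8 in monolayer blanks.
4. Calculate vehicle effect = blank / control. Adopt the highest percentage that keeps all endpoints within a tolerance set beforehand from control variability. If none qualifies, change the model or extract in culture medium.
5. If a low percentage calls for a stronger extract, measure its constituents. Recovery can decline as more product is loaded, and can differ between recipes.
6. Keep total saliva equal at all doses, and calculate product effect = extract / matched blank. Report both ratios and the absolute concentrations.
7. Verify that a known inflammatory stimulus remains clearly detectable in the chosen vehicle, and repeat with additional donors.

The magnitudes above rest on limited evidence. Other media and exposure times require their own pilot, and a tissue that tolerates saliva has not thereby been shown to detect product effects.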